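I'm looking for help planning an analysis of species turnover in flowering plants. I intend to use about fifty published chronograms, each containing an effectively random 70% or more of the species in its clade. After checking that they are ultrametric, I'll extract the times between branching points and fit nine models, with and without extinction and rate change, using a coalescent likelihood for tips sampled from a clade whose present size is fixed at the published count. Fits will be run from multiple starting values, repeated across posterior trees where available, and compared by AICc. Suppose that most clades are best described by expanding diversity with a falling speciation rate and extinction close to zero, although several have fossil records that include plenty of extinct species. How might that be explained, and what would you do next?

Missing species preferentially remove recent nodes, which can imitate a slowdown. Here, however, at most 30% are missing, at random, and the likelihood explicitly samples tips from the full clade. Substantial bias would require badly understated species counts or selective sampling, so this is an unlikely explanation.

The weak signal of extinction matters more. With illustrative speciation and extinction rates of 0.3 and 0.2 per million years, surviving lineages accumulate at roughly 0.1 deep in the tree, rising to 0.3 near the present. That upturn, over roughly the last five to ten million years, is the main evidence of extinction. A two- or threefold fall in speciation can largely cancel it, and a lag of a million years or more before lineages are recognised as species flattens it further. The extinction estimate then hits its lower bound of zero. Indeed, quite different speciation and extinction histories can give identical distributions of living-species trees, which neither AICc nor posterior replicates can separate.

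The likeliest explanation is therefore that branching among surviving, recognised species has slowed, while extinction occurred but left little recoverable trace. The fossils do not conflict with that pattern. Expansion remains conditional on the models, since a set containing only constant or growing diversity cannot report decline.

Next, confirm that the fossils belong within the crown groups, estimate extinction from them allowing for preservation, and refit with those rates using exact birth–death or fossilised birth–death likelihoods that permit decline. Simulating trees with that turnover and passing them through the original nine models would show directly whether known extinction is returned as zero.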